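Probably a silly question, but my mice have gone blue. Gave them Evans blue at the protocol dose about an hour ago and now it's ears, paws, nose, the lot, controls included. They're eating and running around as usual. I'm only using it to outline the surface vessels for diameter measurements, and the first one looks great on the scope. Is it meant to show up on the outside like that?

Yes, that's completely normal. Evans blue binds albumin and circulates everywhere, so it shows wherever the skin is thin or bare, controls included. Mice that are eating and running around are tolerating it well, so carry on imaging.

Try to image each at a similar time after injection, with the same anaesthetic depth and body temperature, since both affect vessel diameter. If you're keeping them afterwards, the colour can last days or longer, so put a note on the cage card to save the animal staff a fright.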